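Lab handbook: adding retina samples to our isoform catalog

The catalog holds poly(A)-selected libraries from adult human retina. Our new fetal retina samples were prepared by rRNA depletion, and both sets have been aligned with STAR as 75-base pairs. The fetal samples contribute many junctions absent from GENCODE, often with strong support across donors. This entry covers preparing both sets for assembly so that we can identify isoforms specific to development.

1. Run EASTR on all alignments and the guide annotation first. STAR invents introns between nearby similar repeats, and these can survive motif, overhang and recurrence filters.
2. Remove alignments it flags through flank similarity and genomic copy number. Repeat overlap alone would also discard real junctions.
3. Report flagged fractions for each set, because intron-rich, rRNA-depleted libraries can carry a severalfold higher share, mimicking fetal splicing.
4. Recount junctions, then assemble. Confirm surviving candidates in identically prepared samples, since passing does not prove them real or developmental.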